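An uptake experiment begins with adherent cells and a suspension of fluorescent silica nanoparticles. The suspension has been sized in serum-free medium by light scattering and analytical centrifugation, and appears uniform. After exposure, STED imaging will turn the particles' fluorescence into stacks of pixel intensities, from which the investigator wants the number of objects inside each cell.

Expose the cells in medium containing serum, typically 10%. The reason follows from how spots become counts. Brightness grows with the number of particles in focus, and separating neighbours requires a dip between them. Without serum, silica can build micrometre-sized masses on membranes, removing those dips and saturating the detector. Lowering excitation dims everything, so single particles vanish. The masses must therefore be prevented, which serum does at moderate doses. Since they arise on cells, suspension measurements cannot exclude them. Confirm dispersion by finding discrete spots on an exposed coverslip.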